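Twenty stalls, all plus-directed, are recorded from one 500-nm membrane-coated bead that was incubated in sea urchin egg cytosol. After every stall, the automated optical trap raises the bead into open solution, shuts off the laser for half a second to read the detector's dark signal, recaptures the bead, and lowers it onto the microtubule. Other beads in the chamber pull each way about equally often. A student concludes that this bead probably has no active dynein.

When would matching stalls fail to support that conclusion?

They fail when the bead stays in one orientation, leaving motors on its other sides untested.

Does that apply here?

It does not. A bead this small tumbles during each dark reading, so every stall already samples a fresh orientation.

How should the data be analysed?

Treat the stalls as independent, as usual. A bead equally likely to pull either way would give twenty plus-end stalls with probability 0.5²⁰, about one in a million. The student's reading is reasonable.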